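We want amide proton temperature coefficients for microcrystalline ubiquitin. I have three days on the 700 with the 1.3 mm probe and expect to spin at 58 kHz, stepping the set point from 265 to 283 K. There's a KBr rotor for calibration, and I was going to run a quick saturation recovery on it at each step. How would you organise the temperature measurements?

Collect a bromine spectrum alongside every recovery curve. With this equipment and range, temperatures from the shift and from T1 can be about 10 K apart. The T1 span can match your set points yet exceed the shift's by about half, which would pass straight into your coefficients. Not every lab sees the same behaviour, so find out what your probe does.

1. Anchor the shift at a known temperature that doesn't come from T1.
2. Equilibrate at 265, 274 and 283 K and take both readings, spinning slowly and at 58 kHz. Return to 265 K to test for drift.
3. Compare the temperatures, then the spans. Keep your calibration if both meet your precision.
4. Otherwise, inspect the referencing and fits, then run neat methanol with unchanged probe, set points, spinning and gas flow. Convert its hydroxyl–methyl gap Δ, in ppm, to kelvin with T = 409.0 − 36.54Δ − 21.85Δ².

A matching span doesn't confirm absolute temperatures. Use the span methanol backs as your first choice and mention the discrepancy, or quote a range of coefficients if all three disagree.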